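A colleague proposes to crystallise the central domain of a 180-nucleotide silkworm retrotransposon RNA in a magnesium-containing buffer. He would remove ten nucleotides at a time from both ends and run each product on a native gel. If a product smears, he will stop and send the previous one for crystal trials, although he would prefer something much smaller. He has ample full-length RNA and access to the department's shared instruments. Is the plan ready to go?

Choose the construct by comparing its base pairing with the full-length RNA's, and keep searching beyond the first bad lane. A tight band can contain a uniformly misfolded RNA, and a bad fragment does not condemn all shorter ones.

For mouse AS-Uchl1 inverted SINE B2 RNA without magnesium, a 30-nucleotide trim on both sides disrupts the core, while additional 3′ trimming reinstates native pairing. How far this extends to other RNAs or to magnesium buffers is unsettled. If it applies here, he could overlook his best construct or crystallise an unrepresentative one.

He should overlay 1D imino proton NMR spectra of fragment and parent at equal concentration and temperature in the same magnesium buffer, looking for preserved core peaks and no additional ones. After a mismatch, he should test for dimers and try annealing first. If it persists, he should lengthen and shorten each end separately, sampling more finely where neighbours differ. The trays should go to a suitably small fragment whose imino NOESY, which connects adjacent pairs, agrees with the parent's.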